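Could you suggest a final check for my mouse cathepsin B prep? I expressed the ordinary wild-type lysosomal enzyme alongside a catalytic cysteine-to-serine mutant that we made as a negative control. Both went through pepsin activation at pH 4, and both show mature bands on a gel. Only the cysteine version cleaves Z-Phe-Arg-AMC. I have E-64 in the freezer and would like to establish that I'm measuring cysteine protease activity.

Use the E-64 and expect near-complete inhibition. That expectation can fail for a naturally inactive paralog whose cysteine has been restored, because its other substitutions may impair inhibitor binding. Yours is ordinary wild-type cathepsin B, so the standard test applies.

Preincubate for fifteen minutes with 10 µM E-64 or vehicle in assay buffer containing 2 mM DTT, then add substrate. Divide the inhibited initial slope by the vehicle slope, both blank-subtracted. A ratio near zero supports your assignment. Substantial residual activity calls for checking the inhibitor stock and looking for contamination.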